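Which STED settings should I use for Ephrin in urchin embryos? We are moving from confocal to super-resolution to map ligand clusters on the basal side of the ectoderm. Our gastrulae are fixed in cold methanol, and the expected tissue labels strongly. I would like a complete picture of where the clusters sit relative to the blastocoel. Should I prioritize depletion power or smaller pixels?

Change your fixation before tuning either. The majority of Ephrin signal belongs to cytonemes, fine actin-containing extensions running as far as 15 µm into the blastocoel. They do not survive methanol, and switching to formaldehyde in seawater or PBS won't save them. Because cell bodies keep their label, STED would give you a sharp, believable map missing most of its subject.

Start again with live gastrulae and use PEM, a cytoskeleton-stabilizing buffer:

1. Freshly prepare 100 mM PIPES, 5 mM EGTA and 2 mM MgCl₂ at pH 6.8, containing 4% formaldehyde.
2. Drain the embryos thoroughly to limit calcium carryover.
3. Fix for 20 minutes in at least 20 volumes at room temperature.
4. Rinse gently in PBS, block and label.

Treat this formulation as a starting point. On your confocal, check a phalloidin-stained batch for long basal extensions, since normal embryo shape doesn't prove they survived. Then optimize STED on those extensions, with a field covering their full length. Don't compare the new intensities with your methanol data.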